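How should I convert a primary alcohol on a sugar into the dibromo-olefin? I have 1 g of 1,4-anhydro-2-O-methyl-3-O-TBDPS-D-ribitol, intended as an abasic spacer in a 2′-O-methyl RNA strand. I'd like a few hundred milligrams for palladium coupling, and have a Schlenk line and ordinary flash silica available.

Best answer. People often fear silyl migration to the adjacent 2-hydroxyl, but yours is methylated.

You will be making an aldehyde on a ring whose substituents bias its shape, which can matter when a reactive neighbor is held within reach. On 2′-O-methyluridine, that neighbor is probably the uracil, and oxidation followed by olefination gives polar waste unless N3 is benzoylated. That pathway requires a nucleobase, and your sugar has only hydrogens at C1.

Use the ordinary sequence directly. Heat with IBX (2.5 equivalents) in acetonitrile at 85 °C behind a shield, then chill, filter and evaporate. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane at 0 °C, add the crude aldehyde, and stir at room temperature for about two hours before workup and chromatography.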